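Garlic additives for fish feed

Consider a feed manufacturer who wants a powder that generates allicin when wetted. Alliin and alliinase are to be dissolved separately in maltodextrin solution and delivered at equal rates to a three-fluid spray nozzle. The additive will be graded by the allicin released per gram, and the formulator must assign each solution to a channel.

Alliin belongs in the inner channel and alliinase in the outer. Pump each at 2.5 mL/min, using one part enzyme to ten parts substrate by mass. With mild drying, this arrangement delivers the theoretical amount of allicin on rehydration.

Enclosing the enzyme looks safer, yet it lowers the yield by more than a fifth. The resulting powder is deficient in usable alliin, and supplementing it with fresh enzyme does not repair the deficit. Since alliinase tolerates gentle drying in maltodextrin anyway, the formulator should specify it as the outer feed.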